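A clearing spin is meant to remove debris before proteins are measured. In worms ground without detergent, it also removes membranes and their bound proteins. If a mutation shifts a protein into that pellet, the protein looks depleted although the animal has just as much. In general, a preparation misleads when its waste holds a distinctive part of the target.

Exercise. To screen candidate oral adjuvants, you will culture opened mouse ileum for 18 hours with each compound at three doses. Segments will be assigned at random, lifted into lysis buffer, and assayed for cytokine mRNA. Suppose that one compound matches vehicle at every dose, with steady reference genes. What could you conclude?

Solution. Lifting divides the culture as the spin divides the lysate, and anything concentrated in the abandoned portion goes unmeasured. The segment corresponds to the cleared liquid, and villi shed overnight to the pellet. Those villi can contain the whole detectable response while the wall supplies normal reference signals, so you might reject an active compound. Only the retained tissue has been tested.

With worms, one can analyse everything together, but here pooling would dilute the response. Repeat with separate RNA samples from the segment and its shed villi. Recover the villi from medium and rinses, initially at 500 × g for five minutes at 4 °C, and lyse them at once. Pair compound and vehicle within each mouse by the presence of a Peyer's patch, because villi from patch-bearing segments can respond more.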